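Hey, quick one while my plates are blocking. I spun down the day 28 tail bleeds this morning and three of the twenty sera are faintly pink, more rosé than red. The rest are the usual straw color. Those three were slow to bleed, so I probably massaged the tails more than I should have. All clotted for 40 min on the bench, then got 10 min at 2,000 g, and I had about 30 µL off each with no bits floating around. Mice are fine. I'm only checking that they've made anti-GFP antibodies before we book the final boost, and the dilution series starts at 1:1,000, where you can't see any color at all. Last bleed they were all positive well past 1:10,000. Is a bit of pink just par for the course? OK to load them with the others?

Yes, load them with the others. Faint pink is mild hemolysis, which is very common with tail bleeds, and the extra massaging is the likely cause. Your clotting time and spin were fine.

It takes very little hemoglobin to tint serum, and the antibodies are unharmed. At 1:1,000, with washes before detection, that trace won't affect whether you call a mouse positive. Use the same dilution series and note which three were pink. There's no need to respin or rebleed, and if the titers hold up, go ahead and book the boost.

Next time, warm the mice for a few minutes before bleeding so the drops come with less squeezing.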